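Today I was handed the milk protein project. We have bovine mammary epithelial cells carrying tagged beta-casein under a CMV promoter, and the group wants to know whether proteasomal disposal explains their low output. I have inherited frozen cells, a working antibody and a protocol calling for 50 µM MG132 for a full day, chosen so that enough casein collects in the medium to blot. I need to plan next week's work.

My first instinct is to expect a stronger band, but that requires the cells to keep making casein. CMV gives me no such assurance. This much MG132 for this long can lower the transcript, and casein could drop severalfold both inside and outside the cells. If most casein leaves by secretion, sparing the degraded share would hardly compensate.

I will therefore pair every blot sample with an RNA sample. I need DNase treatment, controls without reverse transcriptase and reference genes that hold steady at equal input. Then I can compare 2^(−ΔΔCt) with the protein change across lysate, medium and pellet. If both are down, I cannot conclude anything about degradation and will need a short chase.

I will also concentrate the medium so that I can try 1–10 µM for 2–8 hours, keeping the mildest treatment that raises polyubiquitin and spares viability and mRNA. Epoxomicin will provide a second test.

The evidence for this effect is thin, and I do not know its direction in mammary cells. My pilot will tell me.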